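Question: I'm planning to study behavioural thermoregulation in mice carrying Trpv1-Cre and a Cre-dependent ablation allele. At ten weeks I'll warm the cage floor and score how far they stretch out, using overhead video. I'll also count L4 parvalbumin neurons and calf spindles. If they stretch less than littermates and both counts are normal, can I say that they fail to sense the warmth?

Best answer: You're treating everything selected by one gene as one kind of cell. That assumption tends to fail in stages or tissues where nobody checked it, and the intended cells then take the blame for the others. People who borrow CD4 as a T-cell marker from mouse work, for example, also pick up many B cells in rat spleen.

Your extra cells are proprioceptors, and your readout is a posture. A mouse with poor feedback from its trunk might lie differently for reasons unrelated to heat. Whether it does is unknown, but you would score it as a thermal deficit.

So no, not on those controls. Trpv1 is expressed embryonically in proprioceptors that innervate back muscles and contact median motor column neurons, and Cre marks them permanently. Proprioceptors serving different muscles express different genes, so the calf cannot speak for the back.

Add T6-T9 parvalbumin/Runx3 counts and absolute counts of innervated erector spinae spindles. Stain cord for VGLUT1 and ChAT, and compare boutons in the median and lateral columns. If the back measures are below littermate values, you cannot attribute the posture solely to lost warmth sensation.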